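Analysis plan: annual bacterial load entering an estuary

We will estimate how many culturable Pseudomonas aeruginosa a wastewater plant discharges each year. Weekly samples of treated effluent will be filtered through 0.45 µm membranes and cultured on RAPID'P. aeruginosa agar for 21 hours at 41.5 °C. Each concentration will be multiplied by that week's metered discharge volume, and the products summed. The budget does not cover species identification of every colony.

The load inherits any counting error. In treated effluent cultured this way, about a third of blue, green or brown colonies are other organisms, while most true colonies are brown-tinged.

We will therefore pick all three colours, including brown tinges, restreak on the same agar, at most eight per plate, and repeat the incubation. About a quarter of such colonies do not regrow, and very few of those are P. aeruginosa. This leaves roughly a tenth false positives. Weekly loads will be calculated as regrowing colonies ÷ litres filtered × litres discharged.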